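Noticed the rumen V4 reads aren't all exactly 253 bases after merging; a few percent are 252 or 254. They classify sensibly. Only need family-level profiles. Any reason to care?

No, that's normal. The V4 region varies slightly in length between organisms, so a diverse rumen community should give a main peak at 253 bases with some reads a base or two either side. It won't harm your family-level profiles.

Keep those reads, since filtering to exactly 253 would remove real taxa and could bias their families downwards. If you want a length filter, 250 to 256 bases after primer removal and merging is a common choice, and it removes off-target products that are much shorter or longer. Otherwise, carry on with the table you have.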